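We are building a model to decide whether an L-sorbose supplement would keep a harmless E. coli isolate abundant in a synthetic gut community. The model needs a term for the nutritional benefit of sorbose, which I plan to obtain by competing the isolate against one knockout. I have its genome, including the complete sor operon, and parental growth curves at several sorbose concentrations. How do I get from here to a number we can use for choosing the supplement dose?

The usual first move is to knock out the sorbose transporter and fit the model to that competition. But other phosphotransferase systems may continue delivering sorbose, pushing your benefit term toward zero and leading you to reject a useful supplement.

Use your knockout on sorE, the sorbose-1-phosphate reductase gene, and keep the deletion in frame. SorD is less dependable because it has a counterpart in sorbitol metabolism. Support across strains is thin, so confirm that washed mutant cells cannot grow on sorbose over 72 hours, using parent and no-carbon controls. Check glucose growth and genetic rescue.

At every candidate dose, grow the mutant alone in broth and divide its growth-curve area by its area without sorbose. Values convincingly under one reveal sensitivity, which would inflate your benefit term. Favor doses where this ratio stays near one while the parent gains.

At those doses, fit the model to the competitive index, which is the ending mutant-to-parent ratio over the starting ratio. The sorbose-free index should be about one. If every useful dose inhibits the mutant, the index cannot serve as a purely nutritional parameter.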